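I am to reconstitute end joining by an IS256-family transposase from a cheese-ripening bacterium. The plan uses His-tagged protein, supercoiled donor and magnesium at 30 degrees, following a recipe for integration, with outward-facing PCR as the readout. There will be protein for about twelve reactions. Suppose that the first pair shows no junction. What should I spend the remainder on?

Everything in this recipe was chosen for a later event than the one I want to see. When one catalyst performs several operations, the substrate shape that favours one can be unfavourable for another. My supercoiled donor could therefore be holding back a healthy protein, and I could use up the batch on metals and temperatures without ever changing what matters.

The related enzyme ISCth4 behaves this way. It prefers supercoiled integration targets, but its Figure-eight junctions are detectable only with linearized donor. Perhaps supercoils impede the bending of an end into the active site. The evidence is thin, so for my enzyme this is only a suspicion.

Topology gets the next four reactions. I will open the donor at one backbone site, sparing both ends and their flanks, and only then add protein. Beside it go equal supercoiled donor, one-ended linear donor and linear donor without enzyme. If my suspicion is right, only the complete linear reaction should yield junctions, and I will adopt that donor for the remaining work.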